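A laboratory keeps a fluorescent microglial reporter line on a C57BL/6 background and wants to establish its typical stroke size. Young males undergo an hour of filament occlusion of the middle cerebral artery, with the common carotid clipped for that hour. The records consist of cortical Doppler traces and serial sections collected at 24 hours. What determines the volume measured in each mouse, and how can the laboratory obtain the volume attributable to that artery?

Write measured volume as V = M + P, the middle and posterior cerebral artery infarcts. About half of C57BL/6 mice lack basilar supply to the posterior artery, so clipping the carotid can make P roughly equal M, doubling V. Getting P to zero requires an open common carotid and a short, 1.5 mm coating that clears the posterior artery's origin. An open carotid permits collateral flow, making M variable, so temporarily tie the pterygopalatine artery too. Findings vary across laboratories, so verify in your line that posterior sections show no hippocampal or thalamic infarction.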